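Cell biologists track mitochondrial fusion by scoring how far each outline departs from a circle, since tubules score high. When mitochondria begin as dots, however, fragmentation can raise the score too, probably through budding. An independent size measurement is needed to tell which has happened.

Plant virologists judge geminivirus assembly by counting twinned shells in electron micrographs. Mutants that cannot fuse their shells still yield pairs, and may pass as normal until the junctions are examined. Both methods record a shape that has more than one origin.

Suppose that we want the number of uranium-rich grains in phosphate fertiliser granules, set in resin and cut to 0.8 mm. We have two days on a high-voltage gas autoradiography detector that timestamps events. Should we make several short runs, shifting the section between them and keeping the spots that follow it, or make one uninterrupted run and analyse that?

Following the section is another property that unrelated objects can share, so selecting on it risks an overcount. Like the bud or the unfused pair, a surface air pocket meets the criterion. Beyond about 100 µm thickness, pockets can give weak hotspots, probably from charge buildup and discharge, and they go wherever the section goes. Whether fertiliser mounts produce them needs checking, and energy spectra will not settle it.

Choose the uninterrupted run, because the distinguishing feature takes hours to emerge. Keep the earliest data, and plot every spot's counts in about 25 equal intervals. Uranium gives a constant rate. Pockets usually strengthen over 4–10 hours before levelling off, while dust and electronic discharges die away. Accept as grains only spots that are steady and have enough counts to show it.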